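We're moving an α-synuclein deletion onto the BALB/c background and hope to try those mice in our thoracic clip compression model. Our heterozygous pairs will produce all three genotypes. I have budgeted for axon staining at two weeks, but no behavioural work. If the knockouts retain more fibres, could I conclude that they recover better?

Budget for walking scores too. In B6;129 α-synuclein knockouts, a 75 kdyn T9 contusion leaves more axons just above the lesion centre but worse stepping than in controls. That pattern isn't established for your strain or clip, but if it carries over, staining would disguise a disability as a benefit.

Compare knockouts with wild-type littermates on the Basso Mouse Scale, blind and drug-free, on days 7 and 14, then count their axons. Report the two outcomes separately, and claim better recovery only if the walking scores show it.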